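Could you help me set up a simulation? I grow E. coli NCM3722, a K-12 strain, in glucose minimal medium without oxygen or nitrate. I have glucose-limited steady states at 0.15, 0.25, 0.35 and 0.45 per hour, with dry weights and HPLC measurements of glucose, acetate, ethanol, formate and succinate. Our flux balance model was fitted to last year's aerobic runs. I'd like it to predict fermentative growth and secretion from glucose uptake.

Your measurements come from cells that get their ATP by fermentation, whose yields are well established. Glucose consumption therefore tells you fairly directly how much ATP they spend. Last year's fit depended on assumed respiratory efficiency, and any surplus ATP was booked as maintenance.

The essential job is to replace that maintenance. Its total is J = NGAM + GAM × μ, combining a non-growth-associated cost with one proportional to growth rate μ. Expect about 70 mmol ATP/gDW/h in fast aerobic growth, but about 20 anaerobically, changing little with μ. If you only close oxygen, predicted growth at high uptake may be a third to a half too low.

1. Convert your measurements to mmol/gDW/h. Set acetate, ethanol and formate aside for validation.
2. Close oxygen uptake. For each steady state, fix growth and succinate secretion at their measured values. Use your own biomass composition if you have it.
3. Remove the old maintenance costs and impose a single ATP hydrolysis flux J. Adjust it until minimum glucose uptake matches your measurement.
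4. Fit a line through the four values of J against μ. Leave slope and intercept free, and accept a nearly flat line. Shrinking the aerobic line would keep the wrong shape.
5. Make the intercept the maintenance reaction's lower bound, and put the slope in the biomass reaction. Alter ATP, water, ADP, phosphate and protons together, preserving ATP used as a building block.
6. Predict the three reserved products and compare. Other groups have had mixed results, so you need this test for your own cultures.
7. Check that fermentative ATP production roughly equals precursor costs plus four ATP per polymerized amino acid, together about 35 mmol/gDW/h in fast growth. A large surplus suggests maintenance is still inflated.

Fit again if you change sugar, add nitrate or limit growth another way, such as by inhibiting translation.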